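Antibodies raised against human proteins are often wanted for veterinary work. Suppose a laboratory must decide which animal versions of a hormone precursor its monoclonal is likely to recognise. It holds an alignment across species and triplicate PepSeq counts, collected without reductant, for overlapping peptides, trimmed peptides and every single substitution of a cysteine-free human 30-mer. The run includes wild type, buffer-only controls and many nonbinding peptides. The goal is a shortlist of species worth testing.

The shortlist depends on knowing which positions the antibody needs. Treating every reduced score as a lost contact would exclude good candidates, because PepSeq also responds to changes outside the epitope. In particular, a lone cysteine tends to lower enrichment anywhere in the peptide, despite the apparent opportunity for bivalent dimers. Other flanking replacements can move scores considerably either way, with no dependable pattern by residue.

1. Convert counts to reads per million. Bin peptides by their abundance in buffer-only controls and subtract each peptide's control mean.
2. Calculate Z = (value − bin mean) / bin standard deviation, taking both statistics from the bin's 95% highest-density interval. Average the replicates.
3. Locate the epitope from the overlapping peptides and refine its ends from the trimmed series. Trimmed peptides should be held at constant length by padding the opposite end with alanine, glycine, serine and threonine.
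4. Sort flanking variants by introduced amino acid and compare them with the wild-type range. Estimate the cysteine penalty as the median ratio of cysteine-variant Z to wild-type Z. Use the spread of the rest to judge how far context alone moves a score. This step is the main protection against false exclusions.
5. Mark a position as critical only if most replacements eliminate binding. With a strong parent, mean Z below 5 for at least 12 of 19 is a working rule. A cysteine result alone never establishes a contact.
6. Confirm that critical positions lie inside the trimmed epitope, then consult the alignment. Favour species that conserve them and carry tolerated residues elsewhere in the epitope. Retain species whose only differences are flanking, even if the corresponding variants scored low.
7. Test shortlisted proteins directly, using surface plasmon resonance where affinity matters.

The cysteine expectation comes from limited evidence and is not established for folded proteins, reducing conditions, cysteine-containing parents or other platforms. Peptide data also generally miss conformational epitopes.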